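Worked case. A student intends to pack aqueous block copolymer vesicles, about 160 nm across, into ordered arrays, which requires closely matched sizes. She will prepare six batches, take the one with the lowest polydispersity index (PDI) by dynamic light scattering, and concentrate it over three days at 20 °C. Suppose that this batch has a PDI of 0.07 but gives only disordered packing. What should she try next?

Solution. Before varying the packing conditions, ask how the starting material qualified. It was chosen by a stand-in for uniformity, with no look at the individual particles. A stand-in that favours some members of a population, and is blind to shape, can give a mixture the same value as a pure sample.

Light scattering favours large particles, and the PDI rests on only a slight curvature in its signal. Probably for these reasons, the chosen batch could contain widely varying vesicles together with small spheres. She might spend weeks adjusting concentration rates while a better batch sits on the shelf.

Her next step is to reopen the selection. A value of 0.07 does not show that vesicles are narrowly distributed, its square root is not their width, and a rejected batch at 0.13 may be more uniform.

She should survey all six by transmission electron microscopy and set aside those with mixed morphologies. The rest go to small-angle X-ray scattering at about 1% w/w, reaching below q ≈ π/R, with R measured to the middle of the membrane. Several fringes indicate a tight distribution, while washed-out minima suggest a wide one. A vesicle fit that includes smearing, and separate Gaussian spreads for radius and thickness, yields σR/R, the relative standard deviation of the radius. Roughly 15% is relatively narrow and 30% is broad, though neither predicts ordering. She should repeat the packing with the batch of lowest σR/R.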